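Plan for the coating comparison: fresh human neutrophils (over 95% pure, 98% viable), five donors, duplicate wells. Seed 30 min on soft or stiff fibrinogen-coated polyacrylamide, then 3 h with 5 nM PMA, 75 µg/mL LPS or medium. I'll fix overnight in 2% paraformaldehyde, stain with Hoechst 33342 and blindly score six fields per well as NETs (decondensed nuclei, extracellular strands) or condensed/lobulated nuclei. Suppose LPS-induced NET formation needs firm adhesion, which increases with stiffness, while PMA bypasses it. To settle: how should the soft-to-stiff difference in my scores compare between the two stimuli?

Hoechst reports where DNA is and how spread out it is, so my score is really the fraction of retained cells whose chromatin has expanded or escaped. Could another kind of death give that picture? Apoptotic nuclei become small and bright, so I would put them in the condensed class. Necrotic nuclei can swell and be mistaken for NETs, but to create a stiffness effect, necrosis would have to affect a sizeable share of cells, preferentially on one gel and with one stimulus. With fresh, 98% viable cells and only three and a half hours before fixation, I would roughly expect a few percent. The medium wells will reveal damage from the gels or handling, and although the LPS dose is high, I see little reason for it to lyse cells selectively on stiff gels.

What could hide the signal? If weakly attached, unresponsive cells wash off the soft gels, I will overestimate the NET fraction there. That would narrow the LPS difference, but erasing it would require losing enough cells for the fields to look obviously sparse. I can add fixative without aspirating, handle the wells gently and compare the total cell counts that my scoring already provides.

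If adhesion made no difference to the LPS response, I would expect similar increases over medium on both gels, just as with PMA. Nothing about the stain should by itself produce a rise confined to LPS.

Under the stated supposition, I therefore expect a clearly larger soft-to-stiff increase with LPS, from near the medium background on soft gels to substantially higher on stiff ones. PMA should give high scores on both, with little difference between them. I would compare the stiff-minus-soft difference between stimuli within each donor, after subtracting the matching medium values, and expect it to be positive for LPS and near zero for PMA.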